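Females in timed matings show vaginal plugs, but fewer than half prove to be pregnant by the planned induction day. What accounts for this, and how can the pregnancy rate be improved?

A plug only shows that mating happened. Inbred strains such as C57BL/6 often have plugs without pregnancy, but a rate below half can usually be improved. The likeliest causes are females mated at a poor age or cycle stage, a few subfertile males, and early pregnancy loss from stress.

Start by sorting your records by male. If failures cluster, replace any stud with three or four empty plugs in a row. Use proven males aged about three to eight months, housed singly and rested for at least two or three days after each plug. If failures are evenly spread, look to the females. Use them at eight to sixteen weeks, and pair only those in proestrus or oestrus, with a swollen, pink, moist vaginal opening. Soiled male bedding given three days beforehand helps bring them into cycle together. Add one or two to the male's cage in late afternoon and check early next morning.

After plugging, house females with a familiar companion and nesting material, away from noise and vibration. Avoid cage changes and unnecessary handling for the first five days, and keep them away from unfamiliar males and their bedding, which can block implantation. If other users of the room have the same trouble, ask about building work and lights coming on at night.

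Weigh each female on the day of the plug and again at E7.5 to E10.5. A gain of about 2 g or more suggests pregnancy, giving you time to set up replacements. If you cull an apparently empty female, inspect the uterus. Resorption sites mean loss after implantation, pointing to maternal health or embryonic genotype, whereas a smooth uterus suggests failed fertilisation or implantation. Otherwise, she can be paired again about two weeks after the plug, once pseudopregnancy has passed.

Until the rate improves, plan on two to three plugged females per litter needed. Where genetic background doesn't matter, CD1 or F1 dams are considerably more reliable.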